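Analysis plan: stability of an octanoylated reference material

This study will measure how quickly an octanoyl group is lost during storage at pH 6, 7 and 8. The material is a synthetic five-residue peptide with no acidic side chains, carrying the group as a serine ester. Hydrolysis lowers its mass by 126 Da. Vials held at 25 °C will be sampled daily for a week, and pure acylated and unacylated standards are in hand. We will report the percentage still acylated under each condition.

Samples will be acidified with trifluoroacetic acid and separated by C18 HPLC with an acetonitrile gradient. SDS-PAGE can reveal the same 126 Da difference on a small acidic protein such as E. coli GcvH, whose octanoylated form runs anomalously fast. A five-residue peptide, however, is far too short to resolve on a 12% gel, so standard chromatography is appropriate. Peak areas at 220 nm will be converted to amounts using the standards, and the percentage remaining will be 100 × acylated / (acylated + unacylated).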